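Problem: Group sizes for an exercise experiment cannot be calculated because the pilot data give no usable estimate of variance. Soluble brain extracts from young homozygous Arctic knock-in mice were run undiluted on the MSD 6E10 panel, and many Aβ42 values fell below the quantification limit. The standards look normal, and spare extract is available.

Remedy: Try the 4G8 panel, even though Arctic changes its epitope. Sensitivity also reflects background and which peptide forms are accessible, and 4G8 may do better in this tissue. Support for that is sparse, so titrate one pooled extract on both panels and select the one quantifying Aβ42 at greater dilution with sound linearity and spike recovery. Remeasure the pilot, because substituting a fixed number for low values distorts the variance. Base group sizes on percentage change, which should survive any constant under-reading of mutant peptide.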